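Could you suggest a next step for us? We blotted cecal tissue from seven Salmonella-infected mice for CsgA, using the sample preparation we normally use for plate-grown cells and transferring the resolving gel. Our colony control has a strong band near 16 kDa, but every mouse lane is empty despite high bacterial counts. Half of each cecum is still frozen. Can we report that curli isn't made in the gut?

Not yet. The single formic acid treatment used for cultures can leave tissue curli trapped in the wells, which you discarded. Prepare washed, SDS-insoluble pellets from the remaining ceca. In a hood, suspend each in 500 µL of 90% formic acid, then freeze at −80°C for one hour and lyophilize for 24 hours in acid-compatible equipment. Perform this cycle three times. Transfer with the wells attached, include uninfected tissue, and look for monomer and dimer. Support for exactly three cycles is thin, so if signal stays in the wells, keep treating before you score.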